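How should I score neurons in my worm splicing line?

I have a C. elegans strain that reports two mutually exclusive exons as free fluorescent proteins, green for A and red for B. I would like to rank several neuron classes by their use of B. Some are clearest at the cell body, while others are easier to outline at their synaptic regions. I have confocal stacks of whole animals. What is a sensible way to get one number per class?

Most people would outline the clearest part of each neuron and divide red by green. That mixes exon choice with both fluorophore brightness and sampling location. Free fluorophores can give different ratios within one cell: in fly larvae, motor terminals can exaggerate the exon preference seen in somata. This is known for only one gene, so treat it as a possibility to test in worms.

Choose a compartment you can measure in every class, and base the ranking on that alone. Then make a companion strain with green for B and red for A, and image it identically. Multiply red/green from your original strain by green/red from the companion and take the square root. Detection efficiency cancels, leaving the B:A reporter ratio for that compartment.

Where both regions are visible, divide synaptic B/A by somatic B/A and take log2, using worms as replicates. Matching signs in the two strains suggest an exon-linked shift, while opposite signs point to color. Recheck with sparser labeling and other background estimates, since those errors can affect both strains.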